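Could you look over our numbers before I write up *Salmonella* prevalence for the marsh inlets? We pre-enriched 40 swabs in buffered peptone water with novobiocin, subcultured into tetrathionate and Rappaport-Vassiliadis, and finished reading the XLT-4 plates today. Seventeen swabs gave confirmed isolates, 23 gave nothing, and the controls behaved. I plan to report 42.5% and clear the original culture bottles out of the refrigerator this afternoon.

Your 23 negatives were all judged through selective broths, so save those bottles. Both broths can lose waterborne *Salmonella* that is still culturable in the pre-enrichment, even when healthy controls grow.

At BSL-2, streak those 23 pre-enrichments straight onto XLT-4. Incubate at 37°C, read at 24 and 48 hours, and confirm purified suspects by agglutination or PCR. Report (17 + newly confirmed swabs)/40. Evidence is too limited to predict your gain, but these plates will measure it. Next time, streak on transfer day to avoid storage losses.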